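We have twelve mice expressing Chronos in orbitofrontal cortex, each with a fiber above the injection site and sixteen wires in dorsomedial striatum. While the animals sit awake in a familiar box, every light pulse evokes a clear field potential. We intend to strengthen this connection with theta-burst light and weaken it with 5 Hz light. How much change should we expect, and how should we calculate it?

These mice are awake, but both protocols come from slices. Such protocols transfer to some awake preparations and fail in others, so the calculation must allow for no effect.

Each response depends on electrode placement, drift and any induced change. Placement scales the signal, so dividing by baseline removes it. Take peak-to-peak amplitude within 100 ms of each pulse, for 30 minutes before and after induction. In one-minute bins:

N = 100 × amplitude / mean baseline amplitude ≈ 100 + drift + induced change.

Time-matched controls given only test pulses lack the last term. Therefore:

Induced change ≈ N(stimulated) − N(control).

Wires in one brain are correlated, so average within mice before calculating a confidence interval.

In this pathway, expect roughly zero for theta-burst and 5 Hz. Add five minutes at 60 Hz, which should depress responses strongly and show that you can detect change. These expectations rest on thin evidence, and laboratories disagree, so run all three protocols against controls before adopting any.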